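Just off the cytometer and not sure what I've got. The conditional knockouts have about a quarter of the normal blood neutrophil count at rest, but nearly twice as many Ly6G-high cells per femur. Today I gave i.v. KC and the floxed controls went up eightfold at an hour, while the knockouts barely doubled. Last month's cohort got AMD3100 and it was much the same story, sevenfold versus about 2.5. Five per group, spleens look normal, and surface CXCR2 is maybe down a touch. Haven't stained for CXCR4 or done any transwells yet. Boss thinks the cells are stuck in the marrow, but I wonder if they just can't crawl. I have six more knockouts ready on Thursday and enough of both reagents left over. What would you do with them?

I'd use Thursday's mice for transwells and CXCR4 staining. Poor responses to both agents fit either idea, so repeating them singly won't settle it. Strongly retained cells can resist each alone yet come out with the pair.

Take marrow from three untreated knockouts and matched floxed controls. Put about 200,000 neutrophils on 3 µm inserts for 60 to 90 minutes against medium, KC at 10 and 100 ng/ml, CXCL12 at 100 ng/ml, and an unrelated attractant such as LTB4 or C5a. Count with beads against an input well. Stain fresh cells for CXCR4, CXCR2, CD49d and CD101, and make a cytospin, because immature cells also mobilize poorly.

Poor migration to everything suggests a motility or shared signaling defect. Failure only toward KC points to CXCR2 signaling. Normal KC migration with an exaggerated CXCL12 response favors your boss. If everything is normal, test adhesion to VCAM-1, which bare filters miss.

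Hold the other three until you've seen that result. If the cells move, give those mice and controls AMD3100 at 5 mg/kg subcutaneously, wait 20 minutes, then give your usual i.v. KC. Don't premix them or inject back to back, since together they can rapidly kill even wild-type mice. That risk may vary with lab and route, so check the staggered schedule in two controls first, watching continuously and stopping if they show distress. Bleed at baseline and one hour after KC. Substantial rescue in absolute counts supports retention. If the cells don't move, use those mice for live imaging, F-actin and calcium flux to separate sensing from crawling.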